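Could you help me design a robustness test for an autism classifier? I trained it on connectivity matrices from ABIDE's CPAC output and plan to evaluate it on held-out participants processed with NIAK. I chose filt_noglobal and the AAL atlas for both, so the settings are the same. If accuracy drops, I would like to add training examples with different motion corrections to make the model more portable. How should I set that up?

Your test set is NIAK's "filt" output, which in ABIDE is known to duplicate its unfiltered output. CPAC's really is band-passed. An accuracy drop could therefore partly reflect filtering, which varying motion correction would not address.

Start by confirming this in your download. Get nofilt_noglobal for both pipelines and calculate each participant's maximum absolute difference from filt_noglobal. Zero identifies duplicates. Then examine spectra with site-specific repetition times, treating substantial power above 0.1 Hz as a sign that the band-pass is missing.

Next, build matched inputs by applying your own filter to both nofilt sets. For people processed both ways, compare network gaps in z = arctanh(r) before and after. Retrain and evaluate with unchanged splits to learn what matching does to accuracy.

Expect connectivity to shift only modestly, so a big discrepancy will probably persist. If within-network correlations barely exceed between-network ones, verify region ordering and alignment. Only then vary motion correction by itself, and build your extra training examples around it if it proves to matter.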